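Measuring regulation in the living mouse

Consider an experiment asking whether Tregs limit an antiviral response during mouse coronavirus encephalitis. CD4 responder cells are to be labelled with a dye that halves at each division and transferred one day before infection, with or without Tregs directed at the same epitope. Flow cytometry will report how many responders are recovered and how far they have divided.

Although the draining node is the natural place to look, a single sample from it can invert the conclusion. Three days after infection, Tregs make node responders more numerous and their dye more dilute, yet leave fewer responders elsewhere. Their effect on node numbers turns negative on day 4 and positive again on day 5, whereas spleen and brain numbers stay reduced.

Sample both groups on each of these days. Determine absolute responder numbers at all three sites, omitting transferred Tregs, and judge suppression from those numbers together with node and spleen dye profiles.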